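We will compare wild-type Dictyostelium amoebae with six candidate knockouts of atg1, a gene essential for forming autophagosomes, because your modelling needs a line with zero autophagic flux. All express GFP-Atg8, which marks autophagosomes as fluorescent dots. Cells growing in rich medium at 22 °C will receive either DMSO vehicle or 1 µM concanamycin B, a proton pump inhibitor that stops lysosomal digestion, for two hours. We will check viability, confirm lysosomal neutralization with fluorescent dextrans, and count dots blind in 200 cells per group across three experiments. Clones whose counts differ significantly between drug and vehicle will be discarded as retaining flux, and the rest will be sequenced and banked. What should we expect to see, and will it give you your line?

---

Wild-type cells should gain dots when concanamycin stops autophagosomes being digested, although the rise may be modest in rich medium. The selection rule assumes that a true knockout will show no change, which requires its dots to be indifferent to everything else in the treatment.

DMSO is matched between groups and cannot explain a difference. Death and failed neutralization could mislead, but both are checked. The reporter is more troublesome, because GFP-Atg8 also collects in ubiquitinated protein aggregates, which are prominent in Dictyostelium lacking atg1. True knockouts should therefore have bright dots even in vehicle, and their counts will reflect how aggregates form, merge and disperse.

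Concanamycin could alter those counts without any autophagy. Its target pump also drives the contractile vacuole, and these amoebae feed by digesting medium in acidic compartments. Two hours of inhibition therefore disturbs water balance and nutrition in cells that remain viable, and either stress could change aggregation. Atg8 can also attach to single membranes independently of Atg1, through a route involving the same pump, so counts could move in either direction. The dextran and viability checks would detect none of this.

The statistics then work against the goal. If cells are pooled, 600 per group gives a standard error for the difference of about 0.06 standard deviations, so a shift of only 0.12 would condemn a clone. If the three experiments are the units, power is low, and a clone with weak residual flux could pass. Sequencing would catch that clone, but could never recover a true knockout already discarded.

There is a substantial risk that this rule throws away the wanted line, although the size of any drug effect in knockouts is uncertain. Sequence all six before discarding any, and confirm the disrupted clones by immunoblotting for loss of free GFP release from a cytosolic autophagy cargo reporter, with wild type as the positive control. A clone passing both is very likely to suit the model, whatever its dots do.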